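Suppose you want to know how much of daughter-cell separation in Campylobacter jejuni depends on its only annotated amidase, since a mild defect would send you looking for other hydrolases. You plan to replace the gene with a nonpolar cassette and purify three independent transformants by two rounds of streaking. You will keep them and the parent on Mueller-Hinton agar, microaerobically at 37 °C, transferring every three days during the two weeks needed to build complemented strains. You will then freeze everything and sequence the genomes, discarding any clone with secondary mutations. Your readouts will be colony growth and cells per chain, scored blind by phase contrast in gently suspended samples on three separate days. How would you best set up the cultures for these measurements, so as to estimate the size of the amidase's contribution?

A mild defect is the result that would send me after other hydrolases, so I most need to guard against anything that makes the mutant look healthier than it is. Rough handling could snap chains, but the samples are gently suspended, and blind scoring on three days limits bias and chance. The nonpolar cassette and complementation cover effects on neighbouring genes.

Will the cells I score still behave like the ones I first isolated? Two weeks of transfers means four or five passages beyond purification. If losing the only annotated amidase leaves cells in long, slowly growing chains, any variant that separates a little better will gain at every passage. Campylobacter jejuni supplies variants readily, including through frequent, reversible slippage in homopolymer tracts that control its surface structures. All three transformants face the same selection, so they could agree closely because all three have adapted.

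Sequencing would catch an ordinary suppressor that had taken over. It is less dependable for shifts in tract length, unstable amplifications or a mixture of suppressors that are each in the minority, and it cannot see physiological adaptation. Even when it works, discarding clones after two weeks could leave me with nothing earlier to return to. Complementation would not expose the problem either, since restoring the gene would correct a softened defect as well as a severe one. I could then see short chains and reasonable colonies, underestimate the amidase, and hunt for enzymes that normally contribute little.

I cannot know that adaptation will occur, but selection for it is strongest precisely when the amidase matters most, and avoiding the passages costs only a few vials. I would therefore freeze each transformant and the parent immediately after purification, and freeze the complemented strains as soon as they are made. Each measurement day would start from those stocks, with one short, matched outgrowth and chains scored during active growth. I would sequence that same material and take its phenotype as my best estimate of the amidase's contribution.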